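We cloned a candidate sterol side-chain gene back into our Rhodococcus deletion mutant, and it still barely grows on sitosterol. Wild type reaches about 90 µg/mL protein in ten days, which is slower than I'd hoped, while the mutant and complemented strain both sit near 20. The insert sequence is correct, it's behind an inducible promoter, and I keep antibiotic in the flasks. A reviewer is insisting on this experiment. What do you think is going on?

My first suspicion is that the gene isn't being expressed well enough in those flasks, with a polar effect of the deletion a close second. A correct insert can still have a poor ribosome binding site or a misannotated start, and induction may not last ten days. The wild type's pace isn't alarming for sitosterol, and 90 versus 20 is enough to see a rescue.

The most informative next experiment is RT-qPCR on the insert and the genes downstream of the deletion in all three strains. Grow them on a permissive substrate such as pyruvate, then expose them to sitosterol and inducer, and include no-RT controls. If the insert is silent, confirm the plasmid is intact, titrate the inducer and induce the preculture. A transcript doesn't prove there is protein, so I'd also start cloning the gene with its native promoter and ribosome binding site into an integrating vector. That avoids both inducer problems and harmful overexpression.

If downstream transcripts are low in the mutant, the deletion is polar, which is quite plausible because side-chain genes often sit in operons. Complement with the gene plus its downstream neighbors, and with the neighbors alone to show your gene is needed, or remake it as an unmarked in-frame deletion. Some of these enzymes have two different subunits and work best when coexpressed.

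Alongside this, grow wild type carrying empty vector with the same antibiotic and inducer. If that also sits near 20, the additives or vector are suppressing growth and masking rescue. Select only in the preculture, lower the inducer and check plasmid retention by plating at the end. Include the empty-vector mutant and a no-sterol flask too, since 20 may just be background.

If all that checks out, sequence the mutant for a second mutation or lost plasmid, and test an independent deletion. For the reviewer, partial rescue backed by sitosterol depletion on GC is usually persuasive, and about 0.5 to 1% methyl-beta-cyclodextrin may shorten each round.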